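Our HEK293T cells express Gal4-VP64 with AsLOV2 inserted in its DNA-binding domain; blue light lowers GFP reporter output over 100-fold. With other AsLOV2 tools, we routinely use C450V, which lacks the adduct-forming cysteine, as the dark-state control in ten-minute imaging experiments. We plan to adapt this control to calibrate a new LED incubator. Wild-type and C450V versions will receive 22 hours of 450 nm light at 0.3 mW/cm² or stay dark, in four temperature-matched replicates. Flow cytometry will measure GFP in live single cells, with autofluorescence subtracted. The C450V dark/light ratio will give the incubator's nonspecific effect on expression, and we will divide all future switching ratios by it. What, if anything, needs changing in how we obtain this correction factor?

Dividing by the C450V ratio works only if that construct experiences the incubator's general effects and has no light response of its own. Temperature matching covers heating, while live-cell gating and autofluorescence subtraction cover dead cells and background. GFP bleaching and photochemistry in the medium could remain, but those belong in the correction.

So is C450V inert for 22 hours? It cannot form the cysteine adduct, but it still binds flavin and absorbs blue light. At 450 nm, 0.3 mW/cm² is about 7 × 10¹⁴ photons per cm² per second. With a flavin cross-section near 5 × 10⁻¹⁷ cm², I get one excitation every 30 seconds, or roughly 2,500 per molecule over the run. Even an inefficient side reaction could matter at that dose.

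There is a plausible one. Without the cysteine, excited flavin can be reduced by cellular electron donors to the neutral semiquinone. This protonates N5, as adduct formation does, and can drive the same conformational signal, though findings on residual switching in C450V vary between labs. The flavin can also generate reactive oxygen inside the DNA-binding domain. Either route could lower GFP specifically through this construct, and good behavior over ten minutes of imaging does not exclude an effect accumulated over a day.

I don't know how large that effect would be, but the design cannot separate it from the incubator's. If C450V responded threefold by itself, a true 120-fold switch would be reported as 40-fold, and every future ratio would inherit the error. Replicates would simply reproduce it.

I need a reference with the same reporter and no light-absorbing domain. I would take the correction factor from the dark/light ratio of Gal4-VP64 without the AsLOV2 insertion, keeping the planned medium, illumination and replication. My one precaution would be to adjust its expression so that GFP is near the wild-type dark level, since a saturated reporter could hide nonspecific losses.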